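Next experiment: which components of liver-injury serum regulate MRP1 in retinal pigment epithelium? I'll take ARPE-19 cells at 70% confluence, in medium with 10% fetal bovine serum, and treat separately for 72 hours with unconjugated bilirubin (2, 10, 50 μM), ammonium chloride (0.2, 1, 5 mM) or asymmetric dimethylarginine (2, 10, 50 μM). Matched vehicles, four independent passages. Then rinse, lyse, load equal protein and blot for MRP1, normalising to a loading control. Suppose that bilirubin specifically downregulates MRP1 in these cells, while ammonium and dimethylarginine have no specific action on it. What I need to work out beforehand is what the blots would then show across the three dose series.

A cell starting at 70% confluence will keep dividing and probably reach confluence during treatment, as will its vehicle control. Three days allows reduced MRP1 synthesis to show as less protein, and a brief rinse before lysis is too short to reverse that.

In bilirubin, the cell mainly experiences the unbound fraction. Ten percent serum supplies roughly 30 to 40 μM albumin, so most pigment is bound at 2 and 10 μM, while free bilirubin rises disproportionately at 50 μM. Some stress is possible at that dose. To mimic regulation, however, injury would have to lower MRP1 relative to other proteins in the surviving cells, because detached cells are rinsed away and protein loading is equalised. That is unlikely across the series in this fairly robust line, and a parallel viability reading would qualify the top dose. Dim handling will keep the bilirubin from degrading in light.

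In ammonium chloride, ammonia enters within minutes and raises lysosomal pH. At 5 mM, this could cause some vacuolation and slow membrane protein turnover, but the effect should be partial and would, if anything, nudge MRP1 upwards. Dimethylarginine competes with abundant arginine in the medium and is unlikely to injure the cells at these doses.

The blots should therefore show normalised MRP1 falling as bilirubin rises, probably little at 2 μM and most clearly at 50 μM, although the size of the fall cannot be predicted. The ammonium and dimethylarginine series should stay close to their vehicles, identifying bilirubin as the regulator among the three.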